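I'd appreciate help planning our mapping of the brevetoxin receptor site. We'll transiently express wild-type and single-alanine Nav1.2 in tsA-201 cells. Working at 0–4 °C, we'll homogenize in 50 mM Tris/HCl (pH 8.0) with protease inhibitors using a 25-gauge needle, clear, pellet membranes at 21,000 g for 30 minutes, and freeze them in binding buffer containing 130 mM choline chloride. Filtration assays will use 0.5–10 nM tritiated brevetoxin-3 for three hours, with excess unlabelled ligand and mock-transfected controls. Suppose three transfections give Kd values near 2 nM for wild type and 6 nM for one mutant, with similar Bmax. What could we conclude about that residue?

Brevetoxin binds within the membrane-spanning part of the channel, so the assay needs channels in a bilayer, with no need for intact cells. Kd reflects their affinity and Bmax the number able to bind. Might hypotonic Tris damage a fragile mutant? Osmotic swelling ruptures cells, but it does little to proteins embedded in the resulting fragments, especially in the cold with protease inhibitors. Losing channels would also lower Bmax, whereas yours matches wild type and the Kd repeats across three transfections. The buffer doesn't explain the shift.

You could conclude that replacing this residue with alanine lowers brevetoxin-3 affinity about threefold while preserving the number of binding sites. That corresponds to RT ln 3, or roughly 0.6 kcal/mol of binding energy. The side chain therefore contributes modestly, through a weak contact or by shaping the site, and is not essential for binding. Report the Kd ratio with its confidence interval, comparing log Kd across transfections, and put the residue on your map as a modest determinant of affinity.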